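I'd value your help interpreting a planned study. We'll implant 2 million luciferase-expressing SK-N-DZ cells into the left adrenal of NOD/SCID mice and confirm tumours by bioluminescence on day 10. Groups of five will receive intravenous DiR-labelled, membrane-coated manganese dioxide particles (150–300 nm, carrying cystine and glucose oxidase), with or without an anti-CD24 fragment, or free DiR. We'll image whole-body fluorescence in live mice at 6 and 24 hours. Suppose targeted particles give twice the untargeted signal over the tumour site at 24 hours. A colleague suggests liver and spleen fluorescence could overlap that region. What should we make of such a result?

I start with the anatomy. The left adrenal lies within a few millimetres of the spleen and close to the left liver lobe. Near-infrared light from that depth scatters over several millimetres, so a region drawn over the tumour will collect light from those organs too. Bioluminescence tells me where the tumour is, but cannot tell me where the DiR photons originated.

Would the overlap be large enough to matter? Particles of 150–300 nm are cleared mainly by the liver and spleen, even with a membrane coating. Roughly, I'd expect tens of percent of the dose there and a few percent or less in the tumour. The neighbouring organs could easily supply most of the measured signal.

I might hope that this background cancels between groups, but adding an antibody fragment can change opsonisation, aggregation and clearance. If it recognises mouse CD24, binding to blood cells could shift splenic uptake further. A twofold change in splenic signal is plausible without any tumour targeting. Conversely, if the background is equal, it could be masking a tumour gain much greater than twofold. Free DiR distributes differently, so it cannot correct for either case.

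I think your colleague is right: the result would show twice the fluorescence in the left upper abdomen, probably dominated by liver and spleen, and would not establish doubled tumour uptake. At 24 hours, I'd perfuse the mice and image the excised tumour, spleen, liver and kidneys separately, normalising for tissue mass and the brightness of each injected preparation. I'd also measure tissue manganese by ICP-MS against uninjected tumour-bearing controls, since DiR reports the coating rather than the core, and examine tumour sections. If the advantage persists in the isolated tumours, you can claim improved delivery, and an irrelevant-fragment control would show whether it depends on CD24.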